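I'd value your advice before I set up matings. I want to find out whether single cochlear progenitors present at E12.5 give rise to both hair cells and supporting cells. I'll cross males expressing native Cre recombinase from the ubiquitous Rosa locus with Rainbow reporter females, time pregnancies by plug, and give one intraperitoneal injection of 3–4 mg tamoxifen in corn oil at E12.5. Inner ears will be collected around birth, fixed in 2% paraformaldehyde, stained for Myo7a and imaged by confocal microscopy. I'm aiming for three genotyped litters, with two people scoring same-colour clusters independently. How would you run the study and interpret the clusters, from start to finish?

Let's imagine we finish with correct genotypes, bright colours and two scorers agreeing on mixed clusters, yet our conclusion is wrong. Working backwards, the step none of those checks tests is whether labelling happened at E12.5.

Here it would not. Native Cre has no oestrogen receptor domain to hold it outside the nucleus, so tamoxifen does not control it. Expressed from Rosa, it will begin recombining the reporter in the early embryo, well before the ear forms. We should expect nearly all cells to be labelled, in large patches or intermingled descendants of a few early founders. Same-colour hair cells and supporting cells would then tell us nothing about individual E12.5 progenitors. This follows directly from the cross, and changing the dose cannot fix it.

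Even with an inducible driver, we would face a second problem. A dose of 3–4 mg is likely to label densely, and with only about three recombined colours, unrelated neighbours would often match. At roughly 30% labelling, a labelled hair cell with five supporting neighbours has about a 40% chance of a match.

So we should change the males to Rosa-CreERT2 before mating. We time pregnancies by plug, include oil-only litters to measure leakiness, and pilot much lower doses at E12.5, aiming for roughly 1% labelling or less. We collect at E18.5 to E19.5, since tamoxifen can disrupt delivery, then fix and stain for Myo7a plus a supporting cell marker such as Sox2. We score isolated clusters in confocal stacks and record their position, expecting small clones and many single cells at the apex, where division stops first. Mixed same-colour clusters clearly exceeding the chance rate, estimated from different-colour neighbours, would show that some progenitors labelled within a day or so of injection produce both cell types.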